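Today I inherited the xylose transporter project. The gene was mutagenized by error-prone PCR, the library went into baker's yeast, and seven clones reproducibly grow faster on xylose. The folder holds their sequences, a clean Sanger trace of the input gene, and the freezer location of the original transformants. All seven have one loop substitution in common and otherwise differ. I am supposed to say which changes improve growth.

I need to know how common that loop change was before anyone applied xylose. The trace cannot tell me, because a minority template can escape detection and then dominate the library through a PCR or cloning bottleneck. If 90% of transformants had it, all seven winners would inherit it about half the time (0.9^7) with no benefit, however varied their other mutations.

I will plate the original transformants on glucose, maintaining the plasmid, and sequence four at random. Finding it there would shift my attention to the other mutations. Until then, I will record its effect as unknown.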